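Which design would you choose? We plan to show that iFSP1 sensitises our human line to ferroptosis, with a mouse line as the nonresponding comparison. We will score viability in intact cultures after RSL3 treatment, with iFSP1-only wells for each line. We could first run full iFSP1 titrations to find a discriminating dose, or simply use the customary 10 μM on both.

Toxicity from iFSP1 itself is the obvious concern, and your inhibitor-only wells will reveal any. Relying on one dose to spare one species does resemble a known trap, in which selectivity observed in cells is assumed to hold for isolated proteins. Purified mouse FSP1 is in fact inhibited in the NADH/resazurin assay, with an IC50 of about 13 μM, so species tests there use about 2 μM.

That trap requires a move to purified enzyme, however, and you are staying in intact cells. These are the conditions in which the human-specific description holds, as 10 μM iFSP1 does not sensitise rodent cells. Use 10 μM on both lines, and compare each with its own RSL3-plus-solvent control.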